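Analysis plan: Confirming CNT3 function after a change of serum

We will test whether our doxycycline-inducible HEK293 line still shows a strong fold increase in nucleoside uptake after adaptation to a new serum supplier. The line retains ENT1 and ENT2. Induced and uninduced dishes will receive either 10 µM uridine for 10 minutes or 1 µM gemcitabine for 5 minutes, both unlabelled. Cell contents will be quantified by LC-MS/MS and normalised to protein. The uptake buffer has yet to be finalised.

Mass spectrometry counts endogenous uridine together with imported uridine. Fuller ENT blockade can raise controls proportionally more than induced cells, possibly through retention, so dipyridamole may halve the uridine ratio despite increasing the signal. Gemcitabine appears to escape this penalty.

Because supporting evidence is limited, we will test each substrate with no inhibitor, 50 nM NBMPR and 5 µM dipyridamole, each with substrate-free blanks. We will adopt the highest induced/uninduced ratio for each substrate, calculated without blank subtraction. Our provisional choices are NBMPR for uridine and dipyridamole for gemcitabine.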